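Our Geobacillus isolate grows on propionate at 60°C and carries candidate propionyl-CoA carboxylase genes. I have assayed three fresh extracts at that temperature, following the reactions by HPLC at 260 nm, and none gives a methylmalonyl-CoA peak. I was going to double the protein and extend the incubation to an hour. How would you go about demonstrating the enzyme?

I would switch to measuring free methylmalonate. Hot extract can hydrolyze methylmalonyl-CoA as it forms, leaving an acid invisible at 260 nm. Longer incubation will not raise a peak that has already plateaued, and succinate may never form.

Combine extract with 40 mM NaH¹³CO₃, 1 mM propionyl-CoA and 5 mM each of ATP, MgCl₂ and dithioerythritol in 100 mM Tris, pH 7.8. Stop samples after 0, 5 and 10 minutes at 60°C, avoiding hot acid. Dry under nitrogen, then silylate in 1:1 MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes.

By GC-MS, distinguish methylmalonate from its isomer succinate using standards. Read the label at m/z 290, subtracting the natural contribution measured with unlabeled standard, roughly 24% of m/z 289. An increase over time that needs ATP and propionyl-CoA is qualitative evidence of your enzyme.

Extracts may differ, so also spike yours with methylmalonyl-CoA at 60°C. If it survives, seek another reason for the missing peak. If it disappears without releasing methylmalonate, look downstream.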